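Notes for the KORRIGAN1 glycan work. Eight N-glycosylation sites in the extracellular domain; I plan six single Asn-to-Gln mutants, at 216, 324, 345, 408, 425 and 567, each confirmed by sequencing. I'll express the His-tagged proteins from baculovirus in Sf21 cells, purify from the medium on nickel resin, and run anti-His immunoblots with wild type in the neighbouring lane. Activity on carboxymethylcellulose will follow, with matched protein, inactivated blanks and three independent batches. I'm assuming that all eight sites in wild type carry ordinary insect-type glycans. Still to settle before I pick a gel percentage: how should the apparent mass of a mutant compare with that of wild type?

As a mutant chain enters the ER of an Sf21 cell, oligosaccharyltransferase meets its sites largely one at a time. It passes over the glutamine and glycosylates the other seven. Could losing one site prevent attachment elsewhere? Such coupling occurs mainly between very close sites, and your nearest listed pair, 408 and 425, is 17 residues apart. Most attachment also precedes folding. A whole additional glycan would have to go missing on much of the protein to change the expected band, which is unlikely here.

The chain then folds and passes through the Golgi, where its glycans are mostly trimmed to short paucimannose structures, often fucosylated, of about 0.9–1.1 kDa each. Some may stay as oligomannose forms, up to roughly 1.9 kDa. A mutant that folds poorly may be retained, but that mainly lowers the yield, since you collect what was secreted. The glycans should stay attached through nickel purification and heating in SDS, and the Asn-to-Gln change itself adds only 14 Da.

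The remaining concern is resolution. The glycosylated domain should be roughly 70 kDa, depending on your construct, so one glycan is only about 1.5% of its mass. That means a shift of around a millimetre or less on a minigel, comparable to the width of a heterogeneous glycoprotein band.

Each mutant should therefore run slightly below wild type, by about 1 kDa in real mass and roughly 1–2 kDa in apparent mass, with all six looking similar. Use a 7.5–8% gel, run it long, load lightly and flank the mutants with wild type. An unresolved shift would not show that a site was unoccupied. If you need firm proof, use glycopeptide mass spectrometry, since PNGase F will not remove any insect glycans that carry core α1,3-fucose.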